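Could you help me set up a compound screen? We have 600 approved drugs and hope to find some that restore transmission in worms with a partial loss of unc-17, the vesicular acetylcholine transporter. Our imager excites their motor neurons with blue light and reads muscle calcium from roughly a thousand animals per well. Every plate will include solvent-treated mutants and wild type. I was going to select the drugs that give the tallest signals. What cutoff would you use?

Loading mutants can already reach wild-type calcium peaks, probably through hyperexcitable muscle, so height may leave nothing to rescue. Their defect emerges as earlier fatigue. Stimulate for 120 seconds, correct for baseline and light offset, and scale each trace to its peak. Average a late window fixed from pilot controls, trying 90–120 seconds. On that index, calculate rescue as (treated mutant − vehicle mutant)/(vehicle wild type − vehicle mutant). Select drugs that reproducibly move toward wild type by over three vehicle standard deviations, excluding weak or delayed responses that merely look sustained. This rule is untested, so validate it on fresh controls.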